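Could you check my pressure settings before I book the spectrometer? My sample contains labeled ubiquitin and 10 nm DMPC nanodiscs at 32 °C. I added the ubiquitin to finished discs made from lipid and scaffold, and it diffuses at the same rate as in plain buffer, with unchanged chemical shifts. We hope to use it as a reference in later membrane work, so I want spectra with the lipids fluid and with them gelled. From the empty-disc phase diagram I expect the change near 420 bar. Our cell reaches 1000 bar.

Your estimate is the right one to use. It would need correcting if a protein sat inside the bilayer. Even one small embedded protein can postpone gelation by around 600 bar, the equivalent of roughly 10 °C of warming, and simulations suggest that the two lipid shells nearest it remain disordered. Your ubiquitin, however, diffuses freely and has its usual shifts. It is in the buffer, and your discs are empty.

The ordinary calculation therefore holds. Multiply 60 bar/°C by the 7 °C between your working temperature and the melting temperature of about 25 °C, and you get 420 bar.

Stay at 32 °C and collect a proton spectrum every 100 bar up to your limit, allowing 15 minutes for each step to settle. Plot the acyl-chain intensity and take its sigmoidal inflection as the midpoint. Record your ubiquitin spectra well to either side, for example at 1 and 900 bar. Run ubiquitin in plain buffer at the same pressures too, since compression itself moves its peaks.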